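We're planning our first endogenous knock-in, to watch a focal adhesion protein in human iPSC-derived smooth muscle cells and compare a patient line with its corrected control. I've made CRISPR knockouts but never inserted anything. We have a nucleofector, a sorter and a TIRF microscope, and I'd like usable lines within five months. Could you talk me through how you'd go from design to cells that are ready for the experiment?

I'd tag one allele with mEGFP in the iPSCs, using Cas9 RNP and a plasmid donor, then differentiate verified clones. Edit both lines in parallel. Five months is feasible but tight, so practise the differentiation meanwhile.

Spend the first month on design and reagents. Choose a terminus that has worked for your protein and is shared by the relevant isoforms. Pick two or three guides cutting within about 10 bases of the insertion site, and sequence that region in both lines. Build a donor with 500 to 800 bp arms, a flexible linker and silent changes that prevent recutting. If this protein carries a heterozygous patient mutation, you'll need to establish which allele is tagged and match it in the control.

In month two, nucleofect about 800,000 healthy cells with roughly 60 pmol Cas9, 120 pmol guide and 2 µg endotoxin-free donor. Recover with ROCK inhibitor or CloneR, and sort after about a week, expecting a few percent positives at best. The signal will be dim, so gate against unedited cells. Check expression in iPSCs beforehand, because a silent gene needs an excisable selection cassette instead, adding about a month. Plate sparsely, pick 24 to 48 colonies per line and freeze the leftover pool.

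Month three is for validation. Sequence both junctions and the untagged allele, which often carries an indel, and use ddPCR to check tag copy number and exclude backbone integration. Confirm the patient and corrected genotypes, karyotype, pluripotency and mycoplasma status, and blot for full-length fusion. Bank three clones per line.

Use the last two months for differentiation, checking calponin and SM22, and comparing adhesions with untagged cells by immunostaining. For TIRF, plate on fibronectin-coated glass a day or two ahead, and aim for three independent differentiations.

HaloTag is better if the protein is scarce or you want single molecules. If cloning slips, sorted pools give pilot data, and low-level lentiviral expression is a reasonable fallback.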